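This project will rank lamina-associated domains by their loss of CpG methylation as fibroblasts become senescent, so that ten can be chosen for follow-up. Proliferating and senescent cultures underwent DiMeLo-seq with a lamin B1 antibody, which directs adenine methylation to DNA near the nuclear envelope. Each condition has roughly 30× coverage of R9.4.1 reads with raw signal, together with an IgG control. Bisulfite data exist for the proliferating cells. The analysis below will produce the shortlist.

**Rationale.** The ranking requires CpG accuracy that holds steady as adenine labelling varies between domains and conditions. Megalodon's joint all-context model does not meet this requirement. It performs well on unlabelled DNA but deteriorates sharply where 6mA disturbs the signal, so altered lamina contact could masquerade as altered CpG methylation. Hidden Markov model callers are largely unaffected, whether or not they model 6mA. We will therefore assign CpGs to Nanopolish and treat 6mA as a separate task.

**Procedure.**

1. Reads will be basecalled in Guppy's standard high-accuracy mode and aligned using minimap2.
2. We will run `nanopolish index` followed by `nanopolish call-methylation` to obtain LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. Clustered CpGs will receive one shared call.
3. Methylation will be calculated as M/(M + U), where M counts calls with LLR ≥ 1.5 and U counts those with LLR ≤ −1.5.
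4. Lamina contact will be scored from nanoHiMe 6mA calls over approximately 50 bp, because finer windows are less reliable.
5. The 6mA threshold will be varied from a stringent initial LLR of 32. The final value will balance sensitivity against the antibody-to-IgG ratio of positive-window fractions within peaks.
6. Both marks will be linked by read name and position. Domains will be ranked by proliferating minus senescent CpG methylation.

**Validation.** Before releasing the shortlist, we will calculate correlation and mean signed difference against bisulfite for the proliferating cells. An overall correlation around 0.9 is reasonable at this depth, but it cannot vouch for labelled domains, which will be assessed apart from the remaining genome. We will assume no direction of bias.

**Limits.** The caller choice rests on limited evidence from nanoHiMe's authors concerning one Megalodon model. Moving to R10, Dorado or Remora would require fresh validation.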